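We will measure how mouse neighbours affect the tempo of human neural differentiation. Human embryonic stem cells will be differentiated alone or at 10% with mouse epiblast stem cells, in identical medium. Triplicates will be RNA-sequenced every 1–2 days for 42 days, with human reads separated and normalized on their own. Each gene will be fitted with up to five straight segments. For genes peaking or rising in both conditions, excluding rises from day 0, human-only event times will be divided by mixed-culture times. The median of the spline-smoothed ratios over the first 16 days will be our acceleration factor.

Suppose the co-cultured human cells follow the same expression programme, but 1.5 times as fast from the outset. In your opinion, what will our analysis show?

I'll start with what a uniform speed-up does to one gene. A peak at day 12 in human-only culture moves to day 8 in the mix, and a rise beginning at day 6 moves to day 4. Both ratios are 1.5. Rises from day 0 would give an undefined ratio, so excluding them makes sense.

I do wonder whether timing peaks and onsets in selected genes could measure something other than the overall pace. It could if those genes accelerated differently from the rest, or if co-culture changed the shapes of their trajectories. Here, though, the whole programme runs on one compressed clock. Every landmark moves by the same factor, so any correctly matched subset gives the same answer, and smoothing a constant ratio leaves it constant.

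Next I consider the fitting. Samples every one or two days locate early events coarsely, and a one-day error on a day-4 event moves its ratio to 1.2 or 2.0. The mixed culture also covers the equivalent of 63 days, so its five segments may have to describe extra late behaviour, displacing some breakpoints or pairing the wrong peaks. To pull the result down even to 1.2, however, mixed-culture times would have to be overestimated by 25% across much of the window, such as day 8 being consistently read as day 10. I expect errors of that size in individual genes and the earliest events, but not across most of them. Events in the first 16 days are well inside both time courses, and the median limits the influence of a distorted edge.

I therefore expect an acceleration factor close to 1.5, with shared peaks and onsets arriving in about two-thirds of the human-only time. The smoothed ratio should be roughly flat, with its greatest uncertainty in the first few days.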